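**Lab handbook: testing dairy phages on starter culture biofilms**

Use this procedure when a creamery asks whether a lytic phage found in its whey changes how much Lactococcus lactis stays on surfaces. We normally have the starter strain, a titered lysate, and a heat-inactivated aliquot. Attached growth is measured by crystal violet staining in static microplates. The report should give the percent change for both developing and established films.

1. **Dispense 200 µL of culture at an OD600 of 0.15 per well, and include sterile blanks.** A common starting density makes wells comparable, while blanks account for dye held by the plastic.

2. **Assign three groups for every strain and dosing time.** P gets 10 µL of live lysate (roughly 10^6 PFU), H gets 10 µL of equally diluted heated lysate, and U gets 10 µL of plain medium. Never omit U, because lysate that has lost infectivity can still increase biofilm.

3. **Dose developing and established films separately.** Treat the former at 0, 3, or 6 hours for staining at 24 hours. Treat the latter at 24 hours for staining at intervals through the following day. The response can depend on film age and exposure time.

4. **Measure OD600 before staining.** A phage can reduce suspended cells while attached material increases.

5. **Always divide by U.** Take blank-corrected means within each independent run and report 100 × (P − U) / U. This choice matters most, since dividing by an elevated H conceals stimulation, overstates removal, and can turn a gain into an apparent loss.

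6. **Give heated lysate its own result.** Report 100 × (H − U) / U so that the creamery can see what noninfectious material does.

7. **Log H/U for every strain and lysate.** The evidence for stimulation by heated stock is limited and differs between labs, so it needs checking in our starters. The further this ratio lies from one, the more a heated baseline would distort the fold change.

8. **State what each comparison covers.** P against U reflects the entire preparation, and P against H reflects the effect of heating. Separating particles from debris takes purified phage or phage-free lysate.

9. **Follow up surprising increases by microscopy.** Dead cells and extracellular DNA may aid attachment, so darker wells do not prove that infection failed.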